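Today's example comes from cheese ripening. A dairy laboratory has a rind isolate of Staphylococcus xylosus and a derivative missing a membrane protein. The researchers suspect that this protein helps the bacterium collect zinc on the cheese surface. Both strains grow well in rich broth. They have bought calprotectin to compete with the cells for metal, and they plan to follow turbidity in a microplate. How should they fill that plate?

They should arrange for zinc to be the only metal in short supply. Calprotectin also binds manganese, and when both run low, even cells with excellent zinc uptake stall. You lose the contrast you came to measure. So remember this above everything else: the main dose series contains 25 µM manganese, final concentration, and no added zinc.

Start from Chelex-treated RPMI. Along with the manganese, restore magnesium with 1 mM MgSO₄, calcium with 0.1 mM CaCl₂ and iron with 10 µM FeSO₄. Plan on zero to 400 µg/mL calprotectin. Divide the top dose by 24, and you see that it can remove about 17 µM manganese, safely below your supply.

Prepare the protein in 100 mM NaCl, 3 mM CaCl₂, 10 mM β-mercaptoethanol and 20 mM Tris at pH 7.5. One volume goes with four of medium, giving roughly 0.7 mM calcium to tighten its grip on metals. Dilute overnight cultures twentyfold in unsupplemented treated RPMI, wait an hour, and dilute fiftyfold into the wells.

You also need three comparison series, containing both metals, neither, or just 25 µM zinc. The signature is a mutant that struggles on manganese alone and revives with zinc. Why isn't revival sufficient? Abundant zinc occupies the manganese site too, relieving both shortages.

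Examine the full curves, then express growth at ten to twelve hours as a fraction of the same strain's growth in matching calprotectin-free medium. An IC50 requires a fit that converges. Allow minimal zinc only if a strain won't grow with manganese even without calprotectin. Finally, seek agreement from the chelator TPEN, around 10–25 µM in rich medium, with zinc rescue and a complemented mutant.

This rests on limited evidence, with mixed outcomes between laboratories, so test timing, doses and manganese tolerance yourselves. And choose another design for measuring manganese uptake or calprotectin's full inhibitory strength.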